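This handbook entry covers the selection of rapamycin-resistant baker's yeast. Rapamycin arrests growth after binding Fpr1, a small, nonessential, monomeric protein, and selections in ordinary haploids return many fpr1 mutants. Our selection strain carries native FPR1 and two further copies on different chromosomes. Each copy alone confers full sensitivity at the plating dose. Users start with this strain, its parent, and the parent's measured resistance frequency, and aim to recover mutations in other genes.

Run this as a standard selection in which the added copies mask loss of FPR1. Such masking can fail when a drug activates an oligomer, because faulty subunits from one gene can trap good subunits from the others. A drug-induced locus that supplies most of the protein makes matters worse. Fpr1 is a monomer, so there are no mixed Fpr1 oligomers to spoil, and each copy is sufficient under selection.

1. Estimate the background by multiplying the loss frequencies of the three copies. If each were 10⁻⁶, independent triple loss would be 10⁻¹⁸. Gene conversion can raise the real figure, but this route should still be minor.

2. Grow several independent cultures from single colonies. Mutants from one culture may be siblings, so separate cultures give more distinct alleles.

3. Plate a pilot at several densities beside the parent, and count viable cells on drug-free agar. Divide resistant colonies by viable cells plated to obtain each frequency. Expect a drop reflecting the share of the parent's mutants that had lost FPR1.

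4. Scale up using the selection strain's frequency. The number of cells needed equals the colonies wanted divided by that frequency. Use more plates instead of heavier lawns, because crowding can permit background growth.

5. Restreak colonies on rapamycin and measure growth across a dose range. This removes colonies that lack heritable resistance.

6. Check the three FPR1 loci in a few isolates. They should usually be intact, and this inexpensive check catches a lost cassette or a strain mix-up.

7. Sequence confirmed isolates alongside the starting strain, and rank genes altered in independent cultures. Recurrence helps separate causes from passengers.

8. Rebuild each leading mutation in the starting strain and retest it, because this establishes that the change is sufficient. Subunit-mixing assays and promoter rebalancing are unnecessary for this system.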